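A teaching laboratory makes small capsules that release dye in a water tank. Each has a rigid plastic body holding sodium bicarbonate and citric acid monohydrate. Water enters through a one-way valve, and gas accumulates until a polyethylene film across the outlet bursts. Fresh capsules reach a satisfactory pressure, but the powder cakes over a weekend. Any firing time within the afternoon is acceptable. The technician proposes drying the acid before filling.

Drying the acid costs burst pressure when the outlet is gelatin and little water can enter. The reaction then relies partly on the acid's own water, and slowing it appears to give the wet gelatin longer to weaken. This outlet, however, is polyethylene, which keeps its strength during an afternoon's soaking. A capsule that fires later should still burst at about the same pressure, and the valve supplies water for the reaction. The technician should dry the acid as proposed, keep the capsules sealed against moisture, and test them as usual.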